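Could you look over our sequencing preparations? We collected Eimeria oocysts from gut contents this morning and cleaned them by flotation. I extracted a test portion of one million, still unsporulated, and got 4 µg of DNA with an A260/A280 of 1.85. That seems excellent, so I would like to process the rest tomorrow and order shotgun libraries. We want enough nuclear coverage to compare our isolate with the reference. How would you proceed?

Your yield is over thirty times what those oocysts could contain. A million unsporulated oocysts hold about 0.12 µg, so nearly all of your 4 µg is presumably host and bacterial DNA, which absorbance cannot distinguish from parasite DNA. Sequencing it could waste almost the entire run.

I would age the remainder for about five weeks. Expect less total DNA but potentially a few dozen times more nuclear coverage, probably because the contaminants degrade.

Suspend the oocysts today in 2% potassium dichromate and keep them agitated at about 21°C. On day three, confirm that around 90% have sporulated. Then carry on incubating, because the larger part of the benefit is still ahead. A deadline could justify stopping at 16 days, at the price of perhaps a third of your coverage. Keep them out of the freezer, which should preserve the unwanted DNA. The delay brings no meaningful organellar penalty, as well over nine-tenths of the parasite's DNA will still be nuclear.

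Each week, extract a small portion and use qPCR to measure parasite nuclear copies per nanogram. Let the plateau decide your date. Five weeks is a guide based on little evidence, and neither the best duration nor the effect of refrigeration is established.

When ready, wash away the dichromate and consider bleaching as an extra precaution, without assuming it can substitute for storage. Disrupt the oocysts with 0.5 mm glass beads, beginning with three bursts of 30 seconds, and extract. This time, compare the yield with a ceiling of about 0.5 µg per million.

Finally, obtain the nuclear mapping fraction from a shallow run. Multiply it by read count and trimmed read length, then divide by 53 Mb to predict depth. Even aged material can fall well short of purity, so budget 15 million reads for roughly 9× if you skip the pilot. Check the mapping fraction in the final data and identify the unmapped reads.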